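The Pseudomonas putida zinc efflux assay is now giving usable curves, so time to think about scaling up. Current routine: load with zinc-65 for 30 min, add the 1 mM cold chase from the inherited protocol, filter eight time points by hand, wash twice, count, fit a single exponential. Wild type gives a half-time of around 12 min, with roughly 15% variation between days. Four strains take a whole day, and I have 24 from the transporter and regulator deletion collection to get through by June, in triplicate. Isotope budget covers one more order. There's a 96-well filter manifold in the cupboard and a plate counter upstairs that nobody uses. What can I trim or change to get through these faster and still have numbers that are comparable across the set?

I'd move to the 96-well manifold, cut to five time points, and run every strain once per day on three separate days. By hand, 72 curves is at least 18 days, so a couple of days validating plates is worthwhile.

First, test the inherited 1 mM chase. Wild type may tolerate it while exporter and regulator mutants are poisoned or flooded with zinc, which can slow label loss and distort your ranking. Use isotope-free growth plates to find each strain's half-inhibitory zinc concentration (IC50) in your assay medium. Try a common chase near a tenth of the lowest IC50, keeping a large excess over the tracer. Compare it with 0.05, 0.25 and 1 mM on wild type and your most zinc-sensitive mutant, checking viability and, in unlabelled samples, total zinc by ICP-MS before and after. Reject doses where release slows while zinc soars. Weak chases allow label reuptake, so compare 100 µM EDTA without zinc too.

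Check the counter at the same time. Zinc-65 can be counted with scintillant, but efficiency and crosstalk depend on the instrument, so count a dilution series and a hot well surrounded by blanks. If it performs poorly, punch out the filters and use your present counter. Clear the move upstairs with radiation safety.

For the screen, load cells at matched OD and growth phase in a deep-well block, start the chase with a multichannel, and filter 100 to 200 µL at 0, 4, 12, 25 and 60 minutes. Use 0.2 or 0.45 µm plates, ideally a fresh one per time point, and keep both washes. Two batches of twelve strains are manageable, each with duplicate wild type and cell-free blanks. Before committing, confirm that wild type still gives about 12 minutes on plates at 1 mM. The new chase may shift that.

Express each rate constant relative to that batch's wild type, and reshuffle strains between days. Keep all three biological replicates, since with 15% variation you should see changes of about 1.5-fold but may miss subtle ones. Record starting counts too, because mutants may load differently, and report the fraction remaining for curves too flat to fit.

Smaller volumes should stretch the isotope. Aim for a few thousand cpm per well at zero, and order once after the pilot, as the 244-day half-life allows. Reserve about a quarter for full manual curves on the interesting strains, and check their total zinc after the chase too.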